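Several results can amount to a single piece of evidence if one fault could produce them all. I keep meeting this in my reading.

In yeast, bursting, sensitivity to a wall drug and chronic stress signalling all seem to indicate a flimsy wall. But each only registers strain, which retained glycerol can also cause, probably by pushing from inside. Measuring glycerol and wall digestion helps to separate the explanations.

In bacterial classification, resampling the data and changing the tree algorithm can keep supporting an incorrect genus, because every run uses the same misaligned sequences. Progress comes from going back and realigning them.

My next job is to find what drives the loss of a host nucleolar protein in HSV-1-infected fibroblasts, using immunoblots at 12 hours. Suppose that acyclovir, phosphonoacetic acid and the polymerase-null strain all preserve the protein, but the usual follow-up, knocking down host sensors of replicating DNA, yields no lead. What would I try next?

I would have chosen that follow-up on three results with a common origin, so their unanimity could be one mistake repeated. The polymerase block is my alignment, and more knockdowns would leave it unexamined. Viral RNA is my glycerol, the unmeasured quantity that might explain everything, since each block lowers it sharply. I could be hunting a replication sensor for a response that needs no replication. Induction of tRNA gives this false appearance, perhaps because it follows RNA abundance, but I can't assume that my protein does.

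I'll borrow an ICP4 mutant, which makes plenty of immediate-early RNA without replicating, and run it beside the original conditions. I'll check genomes by qPCR, add spike-ins to equal total RNA before ribosomal depletion, and compare viral-to-spike-in read ratios. If the protein persists and viral RNA falls short of wild type, dependence stays unresolved. If it disappears without genome amplification, I'll confirm by immunofluorescence and stop treating replication as a requirement.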